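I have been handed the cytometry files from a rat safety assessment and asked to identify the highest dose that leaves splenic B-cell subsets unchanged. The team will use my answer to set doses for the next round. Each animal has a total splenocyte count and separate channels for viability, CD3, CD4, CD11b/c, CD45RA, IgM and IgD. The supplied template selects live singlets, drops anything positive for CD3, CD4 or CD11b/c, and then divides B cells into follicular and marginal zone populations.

What catches my eye is a CD4-negative gate upstream of rat B cells. That would be harmless in a mouse, but most rat marginal zone B cells have surface CD4, with close to half as bright as CD4 T cells. The template probably hides half or more of the subset while leaving follicular counts intact. I would be judging doses on the CD4-low remainder, and a shift in CD4 intensity could pass for a change in cell number.

Since CD4 has its own channel, I can repair this. I will delete that gate, keep the CD3 and CD11b/c exclusions, and select CD45RA-positive cells. Within those, I will count IgM-high, IgD-low cells as marginal zone cells. Each subset's fraction of live singlets, multiplied by the viable splenocyte count, gives its number per spleen.

The size of the undercount is only my expectation, so I will plot CD4 on both subsets in the controls and compare counts with and without the old gate. Then I will compare doses using the corrected numbers.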